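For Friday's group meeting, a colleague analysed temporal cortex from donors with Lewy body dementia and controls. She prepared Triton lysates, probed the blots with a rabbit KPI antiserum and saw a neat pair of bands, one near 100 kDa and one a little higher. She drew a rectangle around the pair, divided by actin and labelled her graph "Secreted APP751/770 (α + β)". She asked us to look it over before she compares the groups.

The rectangle and the label both need changing. Her lower band may be a species that neither sAPPα nor sAPPβ antibodies recognise, possibly immature APP or APLP2. Evidence for this is limited, so she should co-probe her own lysate with cleavage-specific anti-sAPPα and run anti-sAPPβ alongside. She should then quantify only the KPI band aligned with their upper bands, logging the lower one separately. Because Triton also extracts full-length APP, which migrates there too, the label should read "APP-KPI immunoreactivity". Any claim about secretion must come from the cleavage-specific signals.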